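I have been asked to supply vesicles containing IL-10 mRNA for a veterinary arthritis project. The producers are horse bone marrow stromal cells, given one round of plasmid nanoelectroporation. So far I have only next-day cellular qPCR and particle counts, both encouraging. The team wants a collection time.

Neither result tells me when loaded vesicles leave. In human adipose stem cells, vesicle mRNA can peak with cellular mRNA near 8 hours, ahead of particle release, then plunge while expression and secretion remain strong. Horse cells may differ, so I will collect and replace medium every 4 hours from poration through 32 hours. For each fraction, I will count purified small vesicles and measure copies in their DNase-treated RNA. I will pool from time zero and stop once fractions bring many particles but few copies.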